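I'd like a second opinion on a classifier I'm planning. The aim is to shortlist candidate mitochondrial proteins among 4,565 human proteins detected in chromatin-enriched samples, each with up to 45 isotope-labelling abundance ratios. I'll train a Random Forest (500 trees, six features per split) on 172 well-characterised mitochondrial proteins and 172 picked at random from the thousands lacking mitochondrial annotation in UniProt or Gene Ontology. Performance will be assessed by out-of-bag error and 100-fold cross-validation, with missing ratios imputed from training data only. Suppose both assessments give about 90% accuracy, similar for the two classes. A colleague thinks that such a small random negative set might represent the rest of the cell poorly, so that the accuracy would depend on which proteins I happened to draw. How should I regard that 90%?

A Random Forest grows each tree on a bootstrap sample, and out-of-bag error scores each protein using only trees that never saw it. Cross-validation likewise scores held-out proteins, and your imputation keeps them out of training. Because the negatives were drawn at random, each held-out negative is a fair test of how the classifier handles the unannotated pool.

Your colleague's concern would matter if 172 proteins were likely to miss a large part of that pool. But the precision of a random sample depends mainly on its size, and hardly on the fraction sampled. A group making up 5% of the pool should contribute about nine proteins, and is almost certain to appear. A group making up 0.5% could easily be missed, but even misclassifying all its members would cost only half a percentage point of specificity.

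At 90% accuracy, the binomial standard error is roughly 2.3 percentage points for a class of 172, and 1.6 points across all 344. That gives an approximate 95% interval of 87–93% overall. A different draw would typically move the result by a point or two and swap some borderline candidates, without changing your assessment of the method. Any undiscovered mitochondrial proteins among the negatives would tend to make the estimate slightly pessimistic.

I would therefore accept the 90% as a sound estimate of balanced accuracy for separating well-characterised mitochondrial proteins from the unannotated background, and go ahead with the design. In practical terms, it means recovering about nine in ten mitochondrial proteins like your training examples while flagging about one in ten background proteins at the default threshold. Across thousands of proteins that is a few hundred background hits, so rank by vote fraction and take your shortlist from the top.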